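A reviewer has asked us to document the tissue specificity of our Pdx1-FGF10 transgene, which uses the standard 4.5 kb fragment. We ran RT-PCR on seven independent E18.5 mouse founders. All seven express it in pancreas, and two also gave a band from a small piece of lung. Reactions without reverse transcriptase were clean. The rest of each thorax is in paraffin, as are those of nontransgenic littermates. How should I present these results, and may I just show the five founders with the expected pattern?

Most people would blame the two bands on integration sites and drop those founders. However, independent insertions expressing in the same organ implicate the construct. Lung buds normally show weak, short-lived PDX1 expression, and FGF10 probably sustains the cells responsible. With this transgene, anticipate abnormal lungs in something like half of founders.

Your five negatives are also unproven, because involvement can stop at one lobe and you tested a single fragment. Return to all seven blocks, identify every lobe, and section each at several levels. Compare its size and terminal branch spacing with the same lobe in nontransgenic littermates. Use a transgene-specific in situ probe to find the source, which may be just a few clusters. Protein staining alone cannot do that, since FGF10 spreads. On neighboring sections, co-stain FGF10 and PDX1 to see whether PDX1 has abnormally persisted.

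Present a table by founder and lobe, scoring expression and malformation separately because their frequencies may differ. Name lung as an expression site, offer cell maintenance as an unproven explanation, and make no claim about untested organs.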